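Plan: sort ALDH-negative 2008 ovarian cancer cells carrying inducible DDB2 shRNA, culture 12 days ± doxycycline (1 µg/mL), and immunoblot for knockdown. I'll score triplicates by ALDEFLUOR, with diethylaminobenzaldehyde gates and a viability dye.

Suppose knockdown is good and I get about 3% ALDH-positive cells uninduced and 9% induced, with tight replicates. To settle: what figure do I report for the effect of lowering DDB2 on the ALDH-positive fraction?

Follow one of your cells from the sorter. It has been stained, pressurised and replated, and spends the first day or so recovering. Some of its companions may be weakly ALDH-positive cells that slipped through the gate. Both arms share that history, so it can contribute to the 3% baseline but cannot by itself open a gap between them. In the induced wells, DDB2 then falls over a few days, leaving a week or more for the cell and its daughters to change state.

That cell also experiences doxycycline itself, which can slow mitochondrial translation and shift metabolism. Could this raise ALDH independently of DDB2? To explain your result, it would have to triple the positive fraction on its own. At 1 µg/mL, a routine induction dose, mitochondrial effects are possible but usually modest, and stronger inhibition tends to disadvantage stem-like cells. A threefold increase is therefore unlikely. Parental or non-targeting shRNA cells with and without doxycycline would be a cheap confirmation, and I would expect them to read about the same.

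At harvest, the cell is detached, loaded with substrate and held cold in assay buffer that limits efflux. Those minutes to hours are too short to undo an enzyme level built up over days, even with doxycycline gone. Your viability dye excludes cells too damaged to retain product, and a diethylaminobenzaldehyde gate for each arm absorbs any shift in background fluorescence. The cell is still in the state you want to measure.

Report that inducing DDB2 knockdown raised the ALDH-positive fraction about threefold, from 3% to 9%, or 6 percentage points, after 12 days. Keep the wording as a change in fraction, since this endpoint combines cells becoming positive with their subsequent growth.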